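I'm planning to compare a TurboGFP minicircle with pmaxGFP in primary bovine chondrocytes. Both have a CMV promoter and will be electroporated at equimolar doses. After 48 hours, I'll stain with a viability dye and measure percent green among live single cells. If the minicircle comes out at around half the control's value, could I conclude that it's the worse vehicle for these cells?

Many people would worry about dead cells glowing after electroporation, but your viability gate deals with those.

I'd look instead at whether the groups differ in anything else that contributes to the score. If they do, the better-endowed group wins credit it hasn't earned. In fruit flies, a protein used to block cell death can also enlarge gut stem cells, and nobody knows why. Since larger cells have more irregular edges, a size difference can be read as deformity.

Your equivalent of size is how brightly each reporter shines. Dim cells sink into the negative peak, so you might reject the minicircle because of its cargo.

TurboGFP is closely related to pmaxGFP's reporter, yet substituting it lowers brightness and percent positive in other cell types. Aggregation of the kit protein may explain this. In your chondrocytes it remains a suspicion, so add the kit backbone carrying your identical TurboGFP insert and start context, and compare all three within each of several days. If both TurboGFP vectors trail pmaxGFP equally, blame the insert. Call the minicircle worse only if it trails its reporter-matched partner.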